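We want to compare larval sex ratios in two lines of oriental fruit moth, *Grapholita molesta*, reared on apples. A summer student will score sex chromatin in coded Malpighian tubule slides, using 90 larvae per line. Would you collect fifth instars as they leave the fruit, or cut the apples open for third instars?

Either way, an animal will be classified by default whenever the observer sees nothing. That makes age important, because a structure needn't keep pace with the cell around it, and the less prominent it becomes, the more easily its owner is misfiled.

Each W body your student overlooks turns a female into a male, so both lines could seem short of females. In the related *Lobesia botrana*, the body goes from clear in third instars to tiny or absent in large fifth-instar nuclei. Your species changes less, from clear to relatively small, and how often it then gets missed is unknown.

Cut the apples open, since good staining alone cannot make a late negative a male. Have the student read many nuclei per larva and accept even a small, consistent body as female. Score absence as male only if independently sexed third-instar females reliably show it, and sex any late larvae by their gonads.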